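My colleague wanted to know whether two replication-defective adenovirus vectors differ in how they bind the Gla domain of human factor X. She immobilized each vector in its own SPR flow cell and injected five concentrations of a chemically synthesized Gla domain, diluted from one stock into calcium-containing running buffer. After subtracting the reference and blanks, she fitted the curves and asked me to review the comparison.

Her preparation is appropriate. Factor X purified from plasma can carry traces of active factor Xa, which disturb measurements on some adenovirus types and spare others, even when all receive the same stock. That material needs treatment with the inhibitor GGACK, followed by dialysis. Her analyte, however, is a synthetic Gla domain. It has no protease domain and never came from plasma, so there is no Xa to inactivate. Provided the curves fit, she can compare the constants as planned and report them as affinities of the isolated domain.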